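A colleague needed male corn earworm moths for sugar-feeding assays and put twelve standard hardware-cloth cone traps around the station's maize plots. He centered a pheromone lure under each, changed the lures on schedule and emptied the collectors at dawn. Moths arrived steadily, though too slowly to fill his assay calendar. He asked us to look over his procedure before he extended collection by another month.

His baiting is sound, but unpainted mesh makes a poor visual target. Even after dark, males apparently respond to how bright a trap looks against the leaves. He should tie white or yellow cheesecloth around each cone and, separately, its collector, keeping the moths' route open. Catches may multiply several times, but he should plan on something nearer a 50 percent increase, as the benefit is unpredictable. Converting six traps first, and trading their positions nightly with six identically baited bare partners, will show what he gains in these plots.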